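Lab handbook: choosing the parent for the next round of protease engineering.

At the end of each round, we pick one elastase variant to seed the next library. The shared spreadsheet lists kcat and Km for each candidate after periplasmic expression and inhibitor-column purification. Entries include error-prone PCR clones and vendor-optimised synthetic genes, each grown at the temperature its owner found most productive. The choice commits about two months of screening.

Choose only among finalists remade in one coding background and expressed at one temperature. Those two factors can change an identical protein's apparent kcat severalfold, so the spreadsheet leader may carry no useful mutation.

1. Move each finalist's mutations into the current parent's gene, so that other codons stay constant.
2. Compare the parent made at 30 °C and 37 °C, and adopt the temperature with higher specific activity. Greater yield can accompany poorer enzyme.
3. Keep host, induction and purification uniform, and give weak producers larger cultures. The inhibitor column cannot be trusted to even out quality, since binding does not prove full activity.
4. Divide Vmax by titrated active sites where possible, because A280 includes impaired molecules.
5. Rank using independent preparations, since a lead within their spread is unconvincing.
6. Remake winner and parent at the other temperature, and confirm their ratio before building the library.

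This precaution rests on sparse evidence from one other protease. Step 2 tests our enzyme's sensitivity, but supplies no factor for rescaling old entries.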